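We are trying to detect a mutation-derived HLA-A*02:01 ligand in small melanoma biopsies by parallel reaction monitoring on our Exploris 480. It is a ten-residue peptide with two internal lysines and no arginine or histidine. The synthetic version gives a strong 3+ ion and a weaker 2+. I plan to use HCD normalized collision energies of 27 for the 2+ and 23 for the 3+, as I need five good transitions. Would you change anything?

Dropping a few units for the higher charge is customary, but probably leaves your 3+ overfragmented. Three protons outnumber your two basic residues, so the backbone should cleave very easily. Keep 27 for the 2+ and try about 16 for the 3+. Five transitions can already be strong there, even with precursor left over. Verify this guess by infusing your standard and stepping from 4 to 42, two units at a time. Among fragments of three or more residues, find where the fifth-ranked is most intense, and use that energy.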